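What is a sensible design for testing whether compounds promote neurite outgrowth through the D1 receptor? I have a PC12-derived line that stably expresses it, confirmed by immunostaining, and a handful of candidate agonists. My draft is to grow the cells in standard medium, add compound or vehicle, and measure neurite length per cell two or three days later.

Your draft risks hiding real agonists behind a high vehicle baseline. The host makes dopamine, and stable D1 expression seems to let it drive its own outgrowth.

Block first, then deplete. Maintain and plate cells with the antagonist haloperidol (10 µM). Next day, wash well and test compounds in the continuous presence of reserpine (10 µM), which drains dopamine stores while leaving D1 available. Score reserpine plus compound minus reserpine plus vehicle.

Treat both doses as provisional, and verify a low baseline and rescue by 10 µM SKF81297 in your hands.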